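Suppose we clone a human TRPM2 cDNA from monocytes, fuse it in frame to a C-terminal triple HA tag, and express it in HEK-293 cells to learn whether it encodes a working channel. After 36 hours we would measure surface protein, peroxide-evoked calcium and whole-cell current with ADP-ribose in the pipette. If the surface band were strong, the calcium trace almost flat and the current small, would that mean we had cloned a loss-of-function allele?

Insert a stop codon immediately after the first HA copy and measure again before judging the allele. The reason follows from how the signals arise.

Whole-cell current is I = N × P × i, where N counts surface channels, P is their open probability and i is the current through one open channel. The calcium signal likewise depends on channels opening and conducting. A surface band speaks only to N, so it cannot certify function.

The remaining terms belong to the entire fusion protein. Normal human TRPM2 with C-terminal 3xHA reaches the HEK-293 surface yet barely answers H2O2, chiefly because of the two additional repeats. Its ADP-ribose currents are small as well, most likely owing to the tag. A healthy allele would thus produce the very pattern supposed.

Removing those repeats largely restores function, which makes a comparison informative. Run the single-HA clone, its untagged form, untagged reference TRPM2 and mock cells in parallel. Measure Fura-2 responses to 10 mM H2O2 and current per unit capacitance at identical ADP-ribose and pipette calcium. Call the allele defective only if the deficit persists without the tag.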